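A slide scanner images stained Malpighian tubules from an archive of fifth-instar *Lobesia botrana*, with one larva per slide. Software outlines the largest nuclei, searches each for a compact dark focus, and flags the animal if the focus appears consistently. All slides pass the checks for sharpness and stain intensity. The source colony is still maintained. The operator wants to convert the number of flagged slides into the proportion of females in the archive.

First measure how often the scanner recognises a fifth-instar female. Sex colony larvae of that stage by their gonads, prepare them like the archive, and scan them blind. Call the fraction of females flagged s.

This matters because the focus, formed by W chromosome copies, is clear in third instars but tiny or absent in large fifth-instar nuclei. Image quality checks cannot detect that biological loss.

Suppose N larvae have a female fraction p. There are N × p females, each flagged with probability s. Provided known males are never flagged, the expected flagged count is N × p × s. Equating this with the observed count F gives:

**p ≈ F/(N × s)**

Using F/N silently assumes that s equals 1. No standard value of s exists, and a value near zero makes the estimate unstable.

Without calibration, anywhere from none to all of the U unflagged animals could be female, so p lies between F/N and (F+U)/N. Neither calculation sexes an individual negative. For new material, record the gonads or scan third instars.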